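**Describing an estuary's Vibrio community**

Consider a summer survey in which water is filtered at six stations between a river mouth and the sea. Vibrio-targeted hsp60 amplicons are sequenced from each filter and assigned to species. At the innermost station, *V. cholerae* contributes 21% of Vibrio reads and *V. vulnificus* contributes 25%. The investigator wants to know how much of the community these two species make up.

Both percentages should be reported as probable overestimates of cell share, roughly twofold at this level. These species carry hsp60 on both chromosomes, and primer affinity may also favor them. Simply halving their reads is no calibration, because other species amplify unequally too. Instead, extract and sequence an even mixture of counted cells, and calculate each species' efficiency as read share divided by cell share. Divide field read shares by these efficiencies and rescale to 100%. Evidence for this bias comes from one primer pair, so verify your correction on uneven mixtures.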